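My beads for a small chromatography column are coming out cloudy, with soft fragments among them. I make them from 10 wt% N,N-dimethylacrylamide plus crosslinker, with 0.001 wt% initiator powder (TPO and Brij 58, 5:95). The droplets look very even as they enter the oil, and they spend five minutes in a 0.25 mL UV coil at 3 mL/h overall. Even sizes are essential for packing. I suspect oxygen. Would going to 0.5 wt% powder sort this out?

Your beads do sound undercured, but that remedy could cost you their uniformity. You would be adding almost 0.5 wt% Brij 58, a surfactant. A fifth of that can reduce interfacial tension enough to make a nozzle jet, leaving fine particles of many sizes that pack badly.

Hold the powder where it is and fit a 1 mL coil, which provides 20 minutes at your flow. Also raise the monomer toward 25 wt% if your separation tolerates a denser gel. Concentration can make the difference between setting in minutes and setting in seconds, and dissolved oxygen need not prevent a cure under these conditions.

Time the gelation of a film of the new mixture, since I am borrowing figures from a different monomer. If it exceeds two minutes, enlarge the coil to give ten times that value. Then restore steady dripping, check conversion by FTIR, and size around 100 beads in oil.

If longer exposure still fails, increase the powder cautiously, rechecking that the CV stays under 10%, or change to a surfactant-free initiator.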